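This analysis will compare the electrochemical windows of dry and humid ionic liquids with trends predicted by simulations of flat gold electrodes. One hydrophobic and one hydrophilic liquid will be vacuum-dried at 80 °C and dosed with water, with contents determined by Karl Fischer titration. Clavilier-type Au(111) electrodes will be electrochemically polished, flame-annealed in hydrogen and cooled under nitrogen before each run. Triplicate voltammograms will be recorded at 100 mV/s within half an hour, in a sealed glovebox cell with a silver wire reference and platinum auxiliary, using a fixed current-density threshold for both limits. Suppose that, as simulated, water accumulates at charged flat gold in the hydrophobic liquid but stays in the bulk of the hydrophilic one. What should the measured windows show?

Your comparison needs the gold to be reasonably like the simulated plane, since steps and pits can bind and split water more readily. A flame-annealed Clavilier Au(111) face, however, consists mostly of broad atomic terraces. Defects would have to dominate the threshold current to erase the contrast, which is unlikely with that preparation repeated before every run. Your silver wire may also shift when water is added, but an offset moves both limits together and cancels in the window width.

Water held in the bulk can still diffuse to the electrode and react, so a lack of accumulation does not guarantee complete protection. That would matter at high water contents or with a very low current threshold. At modest, comparable doses, the strong solvation that keeps water away from the surface also lowers its activity, which favours the predicted contrast.

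You should therefore see the hydrophobic liquid's window narrow clearly on adding water, plausibly by some tenths of a volt as a rough estimate, while the hydrophilic liquid's window changes much less and may stay close to its dry value. Compare each liquid's humid width with its own dry width, and treat that pattern as qualitative support for the simulations.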